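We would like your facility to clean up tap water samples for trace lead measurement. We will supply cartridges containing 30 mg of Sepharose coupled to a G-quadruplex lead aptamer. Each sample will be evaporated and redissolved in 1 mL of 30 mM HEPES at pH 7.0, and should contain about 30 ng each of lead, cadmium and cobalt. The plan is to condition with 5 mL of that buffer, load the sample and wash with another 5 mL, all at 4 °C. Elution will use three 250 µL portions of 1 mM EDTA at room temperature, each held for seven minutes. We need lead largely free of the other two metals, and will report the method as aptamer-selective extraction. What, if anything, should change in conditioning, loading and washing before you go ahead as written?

My first thought is that a G-quadruplex might need potassium during conditioning. But lead itself folds these structures, and potassium competes for the same channel, so I would not add it.

Is capacity a problem? The lead amounts to 30 ng / 207 g/mol, or about 0.14 nmol, which should be modest at ordinary coupling densities. However, excess DNA also offers many phosphates and bases that bind divalent metals, and the Sepharose may contribute sites of its own. The cartridge is therefore also a cation exchanger.

What would displace cadmium and cobalt from those sites? HEPES barely complexes them, and at pH 7.0 only about a quarter is anionic, giving roughly 30 × 0.25 = 7.5 mM counterion. The wash is generous in volume but weak in competition. Calcium and magnesium from the tap water may help during loading, but they vary between samples and are absent from the wash. EDTA then releases all three metals, so elution cannot rescue the separation. Good lead recovery could thus conceal both poor purity and retention unrelated to the aptamer.

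I want a competitor for those nonspecific sites that spares the quadruplex. Acid or a chelator could strip lead, and abundant sodium could compete for the channel. Strongly hydrated magnesium associates well with the backbone but fits the channel poorly. Nitrate avoids adding a precipitating anion. I see no reason to alter the cold loading, which should favour the folded complex.

I would add 5 mM trace-metal-grade magnesium nitrate to the conditioning, loading and wash buffer, keeping your volumes, temperatures and elution. I expect less cadmium and cobalt carryover with most lead retained. I am fairly confident of the direction, but the concentration is a starting estimate.

Before committing samples, I would measure all three metals in the flow-through, wash and eluate from tap water spiked before evaporation, so that any lead lost in the residue shows as a shortfall. I would also run a cartridge bearing a scrambled, non-quadruplex oligonucleotide, and call the method aptamer-selective only if it retains much less lead.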